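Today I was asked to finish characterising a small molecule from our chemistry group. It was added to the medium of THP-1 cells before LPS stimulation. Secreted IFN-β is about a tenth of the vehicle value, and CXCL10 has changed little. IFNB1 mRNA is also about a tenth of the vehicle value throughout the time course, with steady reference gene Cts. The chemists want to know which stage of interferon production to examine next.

Low interferon beside preserved CXCL10 can arise either from having less interferon message or from a translational shutdown that CXCL10 escapes, as in monocytes transfected with G-rich DNA. I would suspect the second if the protein fell while its mRNA held up. Here they fall together by the same factor, so the lost message accounts for the lost protein and there is no reason to run gradients. I'll report reduced IFNB1 expression and proceed with the usual dose response and viability assay, then examine IRF3 activation and IFNB1 transcription.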